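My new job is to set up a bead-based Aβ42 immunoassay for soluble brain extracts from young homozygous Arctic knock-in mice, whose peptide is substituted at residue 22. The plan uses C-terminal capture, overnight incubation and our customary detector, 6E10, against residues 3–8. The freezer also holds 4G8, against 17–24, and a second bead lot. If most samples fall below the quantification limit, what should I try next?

I'm tempted to cross off the spare detector because the target is mutated within its recognition site. But that would be ranking whole assays from a map. One changed residue needn't abolish binding, and an intact site is no help when it's hidden or has been trimmed away. The map says nothing about background either.

If I exclude 4G8 on those grounds, I could spend weeks adjusting beads, or decide that there's too little Aβ42 to measure when another detector would manage it.

On MSD plates, 4G8 reportedly beats 6E10 for sensitivity in young homozygous Arctic brain, mutation notwithstanding. Nobody has shown why. It can see N-terminally shortened peptides that 6E10 misses, but that explanation is untested. With only one laboratory's statement, about another platform, I have a lead to check.

So I'll split one pooled extract between the two detectors, keeping the capture beads the same, and run twofold dilutions from undiluted, with blanks and spiked aliquots. It has to be real extract, because synthetic peptide alone can't rank them in tissue. I'll adopt whichever remains quantifiable at the higher dilution with acceptable linearity and recovery. Until I've calibrated it with Arctic Aβ42, I'll label its concentrations as apparent.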